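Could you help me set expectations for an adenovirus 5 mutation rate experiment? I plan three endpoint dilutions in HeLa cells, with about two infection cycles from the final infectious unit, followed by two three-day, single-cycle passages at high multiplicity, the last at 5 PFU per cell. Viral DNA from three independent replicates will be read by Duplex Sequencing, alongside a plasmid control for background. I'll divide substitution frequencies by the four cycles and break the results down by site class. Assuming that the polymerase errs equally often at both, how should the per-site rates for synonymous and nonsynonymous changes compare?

Your endpoint dilutions clear out earlier diversity, so the variants you count arise during the roughly four cycles after the founding genome. Any mutation in the founder itself will be fixed and should be excluded. Each cycle then adds about the same expected mutation frequency, because early errors are few but are inherited by many descendants.

The main place to lose nonsynonymous changes is selection. A new mutant genome is usually packaged using proteins shared within its cell, so it faces its real test on entering the next one. First-cycle mutants must grow alone during the second cycle and can be lost. Later ones enter your high-multiplicity passages, where coinfecting genomes supply most missing functions. At 5 PFU per cell, about 97% of infected cells receive more than one infectious unit. Final-cycle mutations are sequenced without having to infect anything. Thus only about a quarter of the mutations face strong selection. If roughly 40% of amino acid changes were severely harmful, you would lose about 10% of the nonsynonymous total. Halving it would require efficient purging despite complementation.

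At sequencing, residual damage artefacts could make the classes look alike regardless of biology. Requiring agreement between both strands removes most of these, and your plasmid will show whether the remainder is small relative to the viral signal.

Expect approximately equal per-site rates, with a nonsynonymous to synonymous ratio of roughly 0.9 to 1, a deficit you may well be unable to resolve. Normalize by coverage and mutational opportunities, allowing for transition bias, since raw nonsynonymous counts will be roughly two to three times higher. Dividing by four leaves the ratio unchanged.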